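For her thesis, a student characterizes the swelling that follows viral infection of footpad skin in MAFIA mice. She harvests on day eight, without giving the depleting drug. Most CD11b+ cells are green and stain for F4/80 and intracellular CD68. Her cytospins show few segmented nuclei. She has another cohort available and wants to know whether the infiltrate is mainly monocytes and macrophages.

**Question 1. What do her observations establish?**

They establish that she has CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68, with mononuclear morphology. She should use that description for now. Inflamed skin can contain Ly6G+ cells that share all these features but probably do not descend from monocytes, so agreement among the features cannot distinguish the two populations. The harvest day does not help. Although neutrophils classically arrive first, these Ly6G+ cells can rise late in the first week and become the largest population in the second.

**Question 2. How should she analyze the next cohort?**

Above all, she should add Ly6G and Ly6C to the same tube as her existing markers. She needs clone 1A8, because anti-Gr-1 would also label Ly6C+ monocytes.

She should remove doublets, which can imitate cells of mixed phenotype, exclude CD19+, CD90+ and NK1.1+ events, and gate on CD11b. Her first division should be between Ly6C+Ly6G− and Ly6C+Ly6G+ cells. Only afterward should she score GFP, F4/80 and CD68 in each, setting thresholds with fluorescence-minus-one controls. Harvests on days three, five, eight and twelve would reveal a switch in dominance.

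For any uncertain population, absent CX3CR1 reporter expression would weigh against monocyte origin. A GFP version requires separate mice, since hers are already green. Surface CD115 is a poor substitute because it may be undetectable after inflamed skin is digested.

**Question 3. What could she conclude if 65% of the gate were Ly6G+? What if 2% were?**

At 65%, conventional monocytes/macrophages would account for no more than 100% − 65% = 35%, and eosinophils or dendritic cells could lower that further. She should call the majority Ly6C+Ly6G+ cells, without declaring them classical neutrophils, suppressor cells or a new lineage. At 2%, this concern would disappear and her macrophage reading would be reasonable. Either is possible, because the complete phenotype rests on one viral skin model.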